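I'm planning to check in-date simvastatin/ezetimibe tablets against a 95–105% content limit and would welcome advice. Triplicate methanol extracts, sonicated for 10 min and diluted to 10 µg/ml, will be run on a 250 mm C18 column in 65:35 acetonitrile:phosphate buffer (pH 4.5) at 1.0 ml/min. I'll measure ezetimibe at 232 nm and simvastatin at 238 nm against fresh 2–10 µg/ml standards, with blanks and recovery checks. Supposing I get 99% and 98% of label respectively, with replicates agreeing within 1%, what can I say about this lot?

Both values are inside the limits, so the question is whether anything inflates them.

Degradation products retain ultraviolet absorbance and would count as drug if they co-eluted. However, simvastatin's main product, the hydroxy acid, is more polar and normally separates well on C18. Ezetimibe elutes earlier, where overlap is more plausible, but hidden material would need to contribute over three to four percent of label to conceal a failure. That is unlikely in properly stored, in-date tablets. Tablet antioxidants are present in small amounts, and the main fillers barely absorb here.

Preparation could also alter the sample. Methanol and sonication heat can open simvastatin's lactone, while filters or plastic can retain either drug. Ten minutes is mild treatment, the pH 4.5 buffer favours stability, and acetonitrile is essentially inert here. Such losses would also lower the result and appear in the recovery checks. Evaporation could raise it, but making up to volume after cooling prevents that.

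With clean blanks and satisfactory recoveries, the sampled tablets meet the 95–105% limit for both drugs, at about 99% for ezetimibe and 98% for simvastatin. Given representative sampling, the lot passes on mean content. Dose uniformity, dissolution and impurities are separate tests.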